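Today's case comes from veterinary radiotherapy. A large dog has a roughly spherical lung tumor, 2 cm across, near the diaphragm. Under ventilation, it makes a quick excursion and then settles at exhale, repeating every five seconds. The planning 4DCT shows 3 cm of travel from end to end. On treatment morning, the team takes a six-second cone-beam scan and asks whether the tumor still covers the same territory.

A cone-beam image is assembled from views taken as the gantry turns. Many of those views catch this tumor at exhale. Only a handful catch it anywhere else, and those positions become weak streaks. You might expect a complete breath to give a nearly complete path, but beyond a certain travel, the outline falls off a cliff.

For a 2 cm target with this kind of motion, expect the whole envelope up to 10 mm from center. From 15 mm, expect just 1.2 times the motionless target, even as travel increases.

So halve our dog's travel, giving A = 1.5 cm. His tumor's volume, πd³/6, is 4.2 cc. Add πd²A/2 and it sweeps 13.6 cc. Yet we predict an outline of only 5 cc or so.

Do not shrink the treatment volume to match. Align on stationary anatomy, overlay the 4DCT maximum intensity projection, and take a sixty-second scan to see whether the inhale portion returns.

We are borrowing these thresholds from one phantom arrangement, and they are unverified in dogs. Replay his motion on your own phantom at several amplitudes to test them.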